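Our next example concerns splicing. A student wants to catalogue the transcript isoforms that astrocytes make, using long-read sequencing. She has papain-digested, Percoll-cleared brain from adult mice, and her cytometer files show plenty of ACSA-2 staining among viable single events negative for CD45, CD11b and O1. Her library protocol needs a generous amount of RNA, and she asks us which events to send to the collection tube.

Collect only the ACSA-2-high cells, and pool animals if that leaves too little RNA. To find those cells, draw one gate on the bright population and another on the intermediate events beneath it. Put each on a plot of forward against side scatter. Their patterns differ, and that helps you decide where to cut.

Why not take everything above background? Because the intermediate events supply neuronal and endothelial transcripts, and she could end up listing a neuronal splice form as astrocytic. You might object that adult neurons hardly survive digestion. But the sequencer reads any RNA in the tube, and a DNA-binding viability dye cannot flag a scrap of cytoplasm. That is a plausible route, although it hasn't been proved. Her exclusion antibodies are worth keeping, but they deal with immune cells and oligodendrocytes.

This advice rests on limited marker evidence, so she should first compare bright-only, bright-plus-intermediate and unsorted material by qPCR. In the bright fraction, Aqp4 should be strong, with Snap25 and Pecam1 very low. If those two persist, she moves the gate up.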